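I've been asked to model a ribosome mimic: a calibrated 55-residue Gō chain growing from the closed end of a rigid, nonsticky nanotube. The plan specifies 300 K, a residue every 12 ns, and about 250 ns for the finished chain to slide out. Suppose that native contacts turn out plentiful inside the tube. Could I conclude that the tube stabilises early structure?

I notice that I'd be stuffing a dead end much faster than it empties. That can squeeze its contents together whether or not they would stay together at rest. Here, about twenty residues enter per exit time. Ribosome tunnel models can gain native contacts from overly quick growth, probably by crowding. I can only suspect that in a nanotube, but I might be attributing my own timetable's effect to the walls.

So I need an interval that covers outward diffusion as well as local folding, even if the full fold waits until exit. I'll compare 12 with 120 ns, using 40 independent runs each, and check mean contact fractions at every length. If the faster set is higher beyond uncertainty, I'll keep slowing until a tenfold change makes no difference, and only then judge stabilisation against a free chain.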